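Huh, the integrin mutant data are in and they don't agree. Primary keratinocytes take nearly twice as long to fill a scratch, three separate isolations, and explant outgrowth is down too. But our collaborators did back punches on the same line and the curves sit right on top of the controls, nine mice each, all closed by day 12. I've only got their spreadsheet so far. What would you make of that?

Both results are probably right. Mouse back wounds close largely by contraction, so unless these were splinted, a real keratinocyte migration defect could leave the curves untouched. Photographs also tell you little about the epidermis under a scab.

Ask your collaborators whether they splinted, and for the photographs and any fixed tissue. The quickest test is H&E through the wound centres at days 3 to 5, measuring epithelial tongue length and the remaining gap blind to genotype. Keratin 14 staining helps if the tips are hard to see. Shorter tongues with normal contraction would reconcile everything.

Also ask whether they injected bupivacaine at the site. It can slow early closure and hide a genotype difference, even when both groups get it and close on time. That may not hold everywhere, so if they used it, check by comparing genotypes with and without it, agreeing alternative pain relief with the vet.

If there's no early tissue, I'd do 6 mm wounds with sutured silicone splints and a film dressing, about eight mice per genotype per time point, harvesting on days 4 and 7. Decide beforehand to exclude wounds whose splints loosen, because they quickly start contracting. Tail wounds, which contract very little, are a good alternative if splinting is impractical.

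Should the tongues be normal too, compensation becomes likeliest, since a wound offers ligands for other integrins that your dishes may lack. Compare migration on fibronectin, collagen I and laminin 332 to see whether one rescues it, using mitomycin C to separate migration from proliferation. And if this is a conditional mutant, check deletion in the new epidermis, as cells that escaped recombination can take over the repair.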